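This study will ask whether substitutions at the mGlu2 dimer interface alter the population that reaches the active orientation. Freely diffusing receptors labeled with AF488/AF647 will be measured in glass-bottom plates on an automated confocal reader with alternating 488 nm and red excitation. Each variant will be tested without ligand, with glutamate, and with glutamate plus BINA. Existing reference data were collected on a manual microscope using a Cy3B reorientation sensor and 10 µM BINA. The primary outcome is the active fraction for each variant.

BINA will be used at 1 µM in the AF488 wells. Matching the reference dose would risk losing bursts, because BINA produces fluorescent background when illuminated at 488 nm. No later correction can recover those events. The lower concentration is reported to allow burst detection while supporting complete reorientation in saturating glutamate.

First, wells will receive 30 to 100 pM receptor in pH 7.4 buffered saline containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Glutamate, where present, will be 10 mM. The BINA stock will be one tenth of the reference strength, preserving the solvent fraction.

Second, each plate will include protein-free wells for every ligand condition, read at the acquisition power. The burst search will use a maximum interphoton time of 0.16 ms, so background must remain well under about 6 kHz. These wells are essential because the interference is known only qualitatively, from a single instrument.

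Third, counts will be corrected by channel and condition as raw counts − background rate × burst duration. A shared plate-wide blank could leave excess donor counts in BINA wells, reducing apparent efficiency and inflating stoichiometry.

Fourth, saturation will be verified for each variant, since a substitution could weaken the response to BINA. Cy3B versions of the reorientation sensor will be measured at 532 nm with glutamate and either 1 or 10 µM BINA. The lower dose will be accepted if active fractions agree within replicate uncertainty. Domain closure will not serve as the test, because BINA adds no significant closure once glutamate is saturating. A variant that fails will be titrated, then moved to a redder donor if no saturating dose has an acceptable blank.

Finally, comparisons across dye pairs will use fitted state populations rather than raw efficiencies. Every reported value will list its donor, excitation wavelength and BINA concentration.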